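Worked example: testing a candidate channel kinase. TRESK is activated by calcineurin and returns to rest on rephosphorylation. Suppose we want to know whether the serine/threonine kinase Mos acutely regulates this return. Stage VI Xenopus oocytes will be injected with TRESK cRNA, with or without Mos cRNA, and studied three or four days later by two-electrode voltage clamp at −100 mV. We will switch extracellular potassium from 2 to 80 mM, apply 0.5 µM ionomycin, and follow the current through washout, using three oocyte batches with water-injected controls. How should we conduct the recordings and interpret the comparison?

The obvious approach is to measure the extra inward current in 80 mM potassium, normalise it to the ionomycin peak, and compare recovery during washout. Faster recovery with Mos would then suggest that it promotes TRESK rephosphorylation.

But could days of kinase expression change the cell itself? With Mos, this is the expected outcome. It activates the MEK-MAPK cascade and triggers meiotic maturation in stage VI oocytes within hours, without progesterone. Maturation reorganises the cortex, retracts microvilli, internalises many membrane proteins, and alters calcium handling and numerous kinase activities. By day three or four, these cells will have matured, and many may be deteriorating. Look for the white spot at the animal pole. Water-injected and TRESK-only oocytes remain arrested, so neither controls for this.

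Instead, express TRESK first, inject active or kinase-dead Mos protein shortly before recording, and finish before maturation begins. Include U0126 to test dependence on MEK, and progesterone-matured oocytes for comparison.

As planned, the experiment compares eggs with immature oocytes, so altered recovery would not establish acute regulation by Mos.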